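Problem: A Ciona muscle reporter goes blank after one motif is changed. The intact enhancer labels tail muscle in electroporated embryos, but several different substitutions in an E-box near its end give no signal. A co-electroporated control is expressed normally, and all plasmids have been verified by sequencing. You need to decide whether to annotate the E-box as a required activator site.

Delete the E-box together with its neighborhood and compare with the intact enhancer before annotating it. Independent substitutions may all create a damaged region that silences the remainder.

If deletion also lowers expression, activation is supported. If expression survives, reverse a 50–80 bp segment spanning the site, both mutated and unmutated. Signal from both suggests local disruption, although this diagnostic is not widely tested.

Deletion can also mask an activator by removing a nearby repressor. Before ruling activation out, especially when reversal fails, mutate flanking sites alone and with the E-box substitution. Stronger or recovered signal suggests repression.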